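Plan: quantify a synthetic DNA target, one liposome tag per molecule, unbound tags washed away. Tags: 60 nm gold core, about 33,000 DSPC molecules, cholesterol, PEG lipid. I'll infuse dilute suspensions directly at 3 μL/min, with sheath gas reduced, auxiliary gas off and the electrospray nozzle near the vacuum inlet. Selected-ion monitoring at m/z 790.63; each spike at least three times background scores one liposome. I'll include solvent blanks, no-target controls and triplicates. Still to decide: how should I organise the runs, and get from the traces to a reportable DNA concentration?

I first want to know whether one liposome gives enough ions. The selected mass fits protonated DSPC, and if roughly 0.1 to 1% of 33,000 molecules reach the detector, I get a burst of 30 to 300 ions. That should be countable against a quiet background, especially with the spray close to the inlet. Some particles will miss the inlet or fall below threshold, but a steady missed fraction only changes the calibration slope. It becomes troublesome if most spikes sit near threshold, so I would inspect their height distribution and bracket samples with a reference tag suspension.

I also need the events to arrive separately. At 3 μL/min, 1 fM tags deliver about 30 particles per second, while 1 aM delivers about two per minute. I would use fast acquisition with minimal dead time and dilute until the event rate multiplied by the event width, or the scan interval if longer, is below about 0.1. A twofold dilution should halve the count without changing spike heights.

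Tags lingering in the tubing could inflate a low sample after a high one, but flushing until the solvent count returns to baseline deals with that.

I would therefore run solvent blanks, no-target controls, ascending DNA standards and then randomised unknowns, with flushes between them and periodic reference checks. The standards should pass through the entire capture, wash and release procedure in the sample matrix. I would count for a fixed time, such as ten minutes or 30 μL, using one threshold rule and scoring consecutive high points as one event. After subtracting the no-target mean, I would fit counts against DNA concentration, interpolate the unknowns and correct for any additional dilution. That calibration absorbs both tagging and detection losses. I would report the triplicate mean with uncertainty from counting and calibration, and set the detection limit at about three standard deviations above the no-target mean.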